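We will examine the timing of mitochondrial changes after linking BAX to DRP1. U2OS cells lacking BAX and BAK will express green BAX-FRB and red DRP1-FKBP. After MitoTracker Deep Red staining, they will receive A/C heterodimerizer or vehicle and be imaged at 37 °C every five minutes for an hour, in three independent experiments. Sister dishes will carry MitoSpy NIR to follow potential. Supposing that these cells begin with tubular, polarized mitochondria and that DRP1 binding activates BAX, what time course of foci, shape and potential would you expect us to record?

Picture a cell arriving on the stage. It has been stained, washed and perhaps briefly cooled, but it has no BAK and its tagged BAX is largely cytosolic or loosely associated with mitochondria. Could dye and light push it into fragmentation anyway? That would take substantial stress, and thirteen time points at modest illumination, with low dye concentrations and warm, buffered medium, are unlikely to supply it. Your vehicle cells experience the same handling and would reveal it.

The heterodimerizer enters within minutes, and BAX finds itself held against DRP1, some of which is already assembled on mitochondria. Might any mitochondrial anchor activate it just by raising its local concentration? That is plausible, and a claim of DRP1 specificity would need an unrelated outer membrane anchor for comparison. However, you are assuming activation and asking what follows, and either route leads to BAX insertion, oligomerization and pores.

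Once its outer membranes open, the cell loses cytochrome c within minutes, respiration falters and caspases begin to act. MitoTracker Deep Red is largely retained, so it should still outline the mitochondria, while the reversible MitoSpy signal in the sister dishes falls.

As rough estimates, I would expect overlapping green and red foci on mitochondria within 5–20 minutes, growing brighter as diffuse BAX is depleted. Tubules should break into short, rounded fragments at the same time or a frame or two later. Potential should fall with or shortly after fragmentation, becoming clearly reduced in most responding cells by 30–60 minutes, when some may start rounding up. Vehicle cells should remain tubular and polarized, with mostly diffuse BAX and ordinary DRP1 puncta. Onset will vary with expression, so align each cell to its first BAX foci. Events within one five-minute interval will appear simultaneous.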